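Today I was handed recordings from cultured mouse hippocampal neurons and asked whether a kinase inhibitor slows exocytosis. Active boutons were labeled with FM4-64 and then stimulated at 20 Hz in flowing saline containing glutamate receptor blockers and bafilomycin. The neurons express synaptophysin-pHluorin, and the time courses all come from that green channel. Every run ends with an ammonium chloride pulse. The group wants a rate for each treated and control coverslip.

Seeing FM4-64 beside ordinary saline makes me pause. Its destaining reports exocytosis only if the dye gets away before the membrane is retrieved, and flow cannot remove dye that is still in the membrane. For a destaining rate, I would want Advasep-7 or Captisol flowing during the train. Since labs report mixed results on clearance, I would also check that the faster-dissociating FM2-10 destained no faster.

But these time courses come from pHluorin, and the red dye merely marked the boutons. The green reporter brightens when fusion neutralizes the vesicle, and bafilomycin keeps it bright after retrieval by blocking reacidification. Each vesicle's first fusion is counted whether or not any FM4-64 leaves. A scavenger would have nothing to correct.

I will therefore analyze the recordings as usual. I will subtract each baseline, normalize to the ammonium chloride response, and fit the rise with A × (1 − exp(−kt)), checking that the curve describes the data. Then I will compare the rate k and the plateau A between treated and control coverslips.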